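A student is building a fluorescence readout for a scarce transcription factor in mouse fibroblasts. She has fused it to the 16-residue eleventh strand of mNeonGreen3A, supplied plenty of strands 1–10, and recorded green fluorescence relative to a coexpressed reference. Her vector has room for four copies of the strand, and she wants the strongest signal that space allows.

Most people would first repeat the strand unchanged, so why shouldn't she? Native copies add very little brightness. Modeling suggests, without proving, that they associate with one another and become unavailable to their partner.

What should she build instead? She should shorten every repeat to residues 1–13, removing the methionine-containing tail, and append one or two aspartates. She should try each with and without tyrosine 12, keeping glycine-serine spacers.

How should she pick the winner? She should measure reference-normalized brightness of complete arrays beside the native array in her fibroblasts, because an excellent single tag can repeat poorly.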